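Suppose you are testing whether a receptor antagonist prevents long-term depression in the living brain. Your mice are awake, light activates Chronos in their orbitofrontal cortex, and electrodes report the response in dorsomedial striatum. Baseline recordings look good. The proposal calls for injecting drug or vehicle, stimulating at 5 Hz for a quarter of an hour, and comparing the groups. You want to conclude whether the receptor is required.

Before you can block depression, you have to produce some. In this pathway, 5 Hz will probably leave the response about where test pulses alone would leave it. Drug and vehicle would match, and you might dismiss a receptor you never tested. Theta-burst is similarly ineffective here, even though slice protocols do succeed in other awake preparations.

Your better candidate is 60 Hz for five minutes, which should lower the response substantially. The evidence is sparse and the wider literature is mixed, so verify that in vehicle-treated animals first.

Then use four groups: drug and vehicle, each with and without induction. Record for thirty minutes on both sides of induction, scale each electrode's amplitude to its baseline, and reduce each mouse to one average. Within each treatment, calculate the induced group's percent change minus that of its time-matched controls. The difference between those two estimates, with its confidence interval, tells you how much depression the drug prevented. Remember that field potentials cannot tell you whether it acted on synapses or on cortical excitability.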